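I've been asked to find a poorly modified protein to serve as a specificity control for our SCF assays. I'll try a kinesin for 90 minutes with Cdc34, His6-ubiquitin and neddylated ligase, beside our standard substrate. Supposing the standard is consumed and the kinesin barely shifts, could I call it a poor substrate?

Both tubes would share a modified component, and added bulk or charge can matter in one setting but not another. In fission yeast, tagging a wall-building enzyme eases a mutant's division defect while normal cells have none to ease, so the comparison is skewed despite matching tags.

My shared tag is on ubiquitin. His6 can hold back one SCF substrate and spare another, though nobody knows why or how often. I could end up adopting a good substrate as our negative control.

So, not yet. I'd first run both proteins with tagged and untagged ubiquitin, each at 75 µM, keeping the E2 fixed. If only the kinesin improves, the comparison was biased. If neither does, I'll check E2 choice, folding, binding and priming before calling it poor.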